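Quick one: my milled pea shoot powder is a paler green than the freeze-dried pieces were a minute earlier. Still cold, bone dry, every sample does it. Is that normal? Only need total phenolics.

Yes, that's normal. Fine particles scatter more light, so the powder looks paler than the pieces, and that doesn't indicate any loss of phenolics. Go ahead and extract. Just let cold powder reach room temperature in a closed tube before weighing, since it picks up moisture quickly, and keep the rest airtight and dark in the freezer.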